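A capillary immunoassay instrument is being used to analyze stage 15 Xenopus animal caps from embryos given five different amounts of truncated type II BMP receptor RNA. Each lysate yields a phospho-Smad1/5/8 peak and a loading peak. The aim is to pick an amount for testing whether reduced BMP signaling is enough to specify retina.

Most people would pick the smallest phospho-peak. But this receptor can suppress Activin/Nodal–Smad2 while BMP is only partly blocked, and losing both promotes retina. Attribution therefore requires measuring phospho-Smad2 too. For each pathway, remaining activity = (treated phospho/loading)/(control phospho/loading). Maximize BMP inhibition only while Smad2 stays within control variation. If no amount qualifies, report dual inhibition. Laboratories disagree, so verify this in your lysates. Beyond frog caps, compare retina production with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.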